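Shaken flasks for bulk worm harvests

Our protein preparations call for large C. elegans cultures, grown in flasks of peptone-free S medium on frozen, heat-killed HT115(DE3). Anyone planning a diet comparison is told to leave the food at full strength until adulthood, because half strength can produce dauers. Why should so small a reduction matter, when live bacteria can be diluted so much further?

The cause is unsettled. Heating may destroy nutrients that larvae need, or it may make cells clump or settle out of reach. Either way, halving this food can arrest larvae, while live food allows about a 30- to 40-fold dilution. We have those margins from culturing experience, without a documented titration. The following steps suit both explanations.

1. Start eggs on a ration proven to give adults in your flasks, because scarcity triggers dauer in young larvae.
2. Do not rely on supplements to make a lower ration safe. They might not help if the cells are simply out of reach.
3. Before any larval restriction, grow eggs on full and reduced rations in triplicate, since normal growth on one says little about the other. Count adults on days 3–5 and confirm dauers by survival in 1% SDS. Maturation clears the ration for that food batch.
4. For routine harvests, confirm adulthood in a sample at about 72 hours, because adults cannot become dauers. Then wash the culture and divide it between a reduced-ration flask and a full-ration control.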